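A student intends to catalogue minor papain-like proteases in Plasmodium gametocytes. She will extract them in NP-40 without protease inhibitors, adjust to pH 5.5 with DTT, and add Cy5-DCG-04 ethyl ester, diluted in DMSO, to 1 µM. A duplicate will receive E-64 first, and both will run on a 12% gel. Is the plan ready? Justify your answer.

Model answer: An inhibitor cocktail could block the targets before labelling, but her lysis buffer contains none.

The less obvious issue is an inherited assumption that the sample will finish preparing the reagent. Living cells strip entry-promoting groups from compounds, whereas a lysate may leave much of the compound as supplied.

In her tubes, the compound is the ester, and the unreliable step is its cleavage by esterases. With scarce proteases, this form can give mostly nonspecific bands. Her E-64 lane will identify them, but cannot uncover a weak protease lying beneath one, so her catalogue could be incomplete.

The plan therefore needs one more step, which is hydrolysis of the probe to its free acid. This can improve specificity, probably because the carboxylate helps seat the probe in the active site, although that explanation is untested. She should treat 100 µM probe with 10 mM NaOH in 10% DMSO for one hour immediately before labelling, and no longer, since base can damage the epoxide and dye. She can then add 0.5 µl per 50 µl reaction, keeping her E-64 duplicate.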